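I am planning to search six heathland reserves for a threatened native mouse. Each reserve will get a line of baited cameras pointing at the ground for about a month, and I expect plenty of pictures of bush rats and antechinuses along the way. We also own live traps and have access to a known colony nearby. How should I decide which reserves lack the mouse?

Start at the colony. Cameras can photograph neighbouring species readily while largely missing a resident, as happens with Julia Creek dunnarts, so allow for that in your mouse. Research groups get differing results, which makes your own check necessary.

Alternate cameras and traps there in short blocks with equally fresh bait. For each device, divide independent mouse detections by working trap-nights to get p. A search of n trap-nights then has roughly a 1 − (1 − p)^n chance of finding a similar population. Take the better device to the reserves, and leave blanks unresolved wherever that chance is low.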